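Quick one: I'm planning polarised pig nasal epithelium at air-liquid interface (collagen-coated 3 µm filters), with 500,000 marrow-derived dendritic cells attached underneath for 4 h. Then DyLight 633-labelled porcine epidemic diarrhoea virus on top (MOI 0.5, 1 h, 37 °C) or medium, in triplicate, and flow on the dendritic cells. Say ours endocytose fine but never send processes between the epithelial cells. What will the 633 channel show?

A labelled virion arriving on the apical surface first meets mucus and then a sheet of cells sealed by tight junctions. At roughly 100 nm across, it would pass easily through a 3 µm pore, but it cannot reach one between properly joined cells. During its hour, it mostly stays in the inoculum, binds the surface or enters an epithelial endosome. The dendritic cell, meanwhile, has spent four hours settling underneath and is sampling basal medium. Without processes reaching upwards, it can take up only what arrives there.

One possible route is a leak, particularly if the epithelium dries or is scraped while the insert is inverted for attachment. However, an input of MOI 0.5 is modest, and a small leaked fraction would be diluted into the basal chamber and shared among 500,000 cells. A clear fluorescence shift generally needs many labelled particles per cell, so this would take a substantial breach, which a resistance reading after attachment should reveal.

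A second route is passage through the epithelial cells. Some transcytosis can occur within an hour, but probably involves only a tiny fraction of the input, with little time left for uptake underneath. Replication takes several hours and produces unlabelled progeny, so it adds nothing to this channel.

The last opportunity comes at harvest, when dendritic cells could meet leftover inoculum or be collected alongside labelled epithelial cells. Washing the apical surface, harvesting the underside cold and gating on dendritic marker-positive singlets should keep that contribution small.

The 633 channel should therefore show essentially background fluorescence, with virus-exposed samples overlapping the medium controls and at most a few dim events. Normal endocytosis does not change this, because the cells have almost no access to the virus.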